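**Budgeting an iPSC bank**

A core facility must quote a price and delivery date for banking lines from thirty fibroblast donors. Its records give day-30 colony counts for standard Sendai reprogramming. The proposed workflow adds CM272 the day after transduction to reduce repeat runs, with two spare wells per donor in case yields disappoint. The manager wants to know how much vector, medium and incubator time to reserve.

Remove CM272 before costing the work, and divide the colonies needed per donor by your untreated yield per well. Adding the drug after Sendai can eliminate colonies altogether, spare wells included, costing a month and the whole vector order. Its induction of interferon genes probably suppresses the replicating RNA that delivers the factors. If the drug must stay, quote for episomal reprogramming instead, where it does help. Support for this warning is limited, so a small treated-versus-vehicle pilot is reasonable, but budget for no lines from the treated wells.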